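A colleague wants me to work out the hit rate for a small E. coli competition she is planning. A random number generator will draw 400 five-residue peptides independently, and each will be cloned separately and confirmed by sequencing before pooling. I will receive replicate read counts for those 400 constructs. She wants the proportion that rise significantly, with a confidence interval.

Each row in my table will come from its own random draw and its own confirmed clone. With only five positions, some pairs will look alike by chance. Trouble arises in libraries of long random peptides, where near matches are far beyond chance and mark families whose members can repeat the same evidence. Here a near match implies no shared origin, and merging lookalikes would throw away independent observations. I'll count every peptide, divide the significant risers by the number measured, and give her the usual binomial interval.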